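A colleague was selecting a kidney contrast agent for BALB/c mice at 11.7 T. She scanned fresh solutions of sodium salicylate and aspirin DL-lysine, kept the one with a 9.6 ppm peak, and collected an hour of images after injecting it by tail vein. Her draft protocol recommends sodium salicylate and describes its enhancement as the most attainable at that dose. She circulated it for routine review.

Calling this the maximum could understate the attainable contrast by a factor of about three. The draft assumes that aspirin, needing hydrolysis first, can only give a late and diminished version of the salicylate curve. That reasoning requires the two to distribute alike. In practice, blood and liver convert aspirin so promptly that little time is lost, and its kidney signal can build faster and end up higher, apparently through more effective delivery.

She should restore the rejected candidate. After establishing that roughly 240 mg/kg of aspirin is tolerated, she should give 100 µL of fresh 300 mM aspirin DL-lysine intravenously, with a matching molar dose of sodium salicylate in other mice. Both groups need identical saturation settings and 60–70 minutes of imaging. The quantity to plot is 1 − Mz(+9.6 ppm)/M0 minus its preinjection mean, with Mz the saturated signal and M0 the unsaturated one. Her recommendation should rest on the 30–40 minute window, when each agent is strongest. Because the size of the benefit is not firmly established, she should report her own ratio.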